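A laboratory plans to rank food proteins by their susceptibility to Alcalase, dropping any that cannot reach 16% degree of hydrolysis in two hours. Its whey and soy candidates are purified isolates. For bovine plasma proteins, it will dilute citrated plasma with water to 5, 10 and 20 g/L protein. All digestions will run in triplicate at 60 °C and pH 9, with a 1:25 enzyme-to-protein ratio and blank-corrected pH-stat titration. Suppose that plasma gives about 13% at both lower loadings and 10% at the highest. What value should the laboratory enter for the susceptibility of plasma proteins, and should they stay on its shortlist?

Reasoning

The obvious reading is that 13% is the true value, since the two lower loadings agree, and that plasma fails the cutoff. Could its proteins be readily digestible and still give these numbers? Titration error seems an unlikely cause, because blanks cover background base consumption and the released amino groups are largely deprotonated at pH 9. Viscosity or product inhibition might explain the drop at 20 g/L, but should ease with dilution.

What dilution cannot change is anything that scales with the protein. Unlike the isolates, this is whole plasma, rich in protease inhibitors such as alpha-2-macroglobulin and the serpins, some of which can trap subtilisin, the main enzyme in Alcalase. With enzyme fixed at 1:25, the ratio of inhibitor to enzyme is identical at every loading. A tightly binding inhibitor could therefore remove the same fraction of activity at 5 and 10 g/L, producing agreement that looks like freedom from interference.

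Would there be enough to matter? Inhibitors make up several percent of plasma protein, and if the dose refers to commercial liquid, only a small part of it is enzyme, so the amounts could be comparable. Heat and cleavage will destroy some inhibitor, but capture can happen first. Citrate adds a second route to lost activity by binding the calcium that stabilizes subtilisin at 60 °C. Compact, disulfide-rich albumin might really be resistant, but this design cannot separate that from having less working enzyme.

I think suppression is a substantial risk, though I cannot say that removing it would deliver 16%. The laboratory should enter the susceptibility as undetermined, noting 13% only as the apparent value for diluted citrated plasma, and keep plasma provisionally on the shortlist. I would decide after one repeat at 5 g/L using plasma dialyzed to remove citrate and preheated to inactivate inhibitors, treating the isolates identically because heating also changes digestibility.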